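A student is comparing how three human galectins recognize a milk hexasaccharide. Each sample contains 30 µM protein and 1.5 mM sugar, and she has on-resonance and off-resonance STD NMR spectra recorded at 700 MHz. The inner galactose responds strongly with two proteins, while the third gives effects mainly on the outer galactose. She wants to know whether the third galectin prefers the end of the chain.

**Question 1. What must she do before calculating percentages?**

She must record the free sugar in the same buffer, at the same field and temperature, and overlay it on each unfiltered off-resonance spectrum. She should compare the width and height of every assigned signal. Any that are already broad without protein remain undetermined.

**Question 2. How could a tightly contacted residue give no STD at 50-fold excess?**

Fast exchange adds a linewidth of roughly pΔω²/(πk), where p is the bound fraction, Δω is the binding-induced shift in radians per second, and k is the exchange rate. Aromatic stacking can make Δω large enough to flatten a signal despite a small p. Normalization then gives 100% to a survivor.

**Question 3. Suppose only the third galectin severely broadens the inner galactose. What should she report?**

She should give no percentages for that protein. The inner galactose is probably involved, with unmeasurable STD, and the outer one shows contact through STD. Both probably participate, so a switch to end binding is unsupported. Only proteins without marked selective broadening get percentage maps.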